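To estimate what fraction of cells use each X chromosome, geneticists compare RNA from the two copies. Some samples, however, are lopsided on other chromosomes too, possibly through pooling or contamination. Taken at face value, they exaggerate how strongly the tissue favours one X.

Whenever a system-wide trait feeds a measurement, it can masquerade as a change in one specific process.

Exercise

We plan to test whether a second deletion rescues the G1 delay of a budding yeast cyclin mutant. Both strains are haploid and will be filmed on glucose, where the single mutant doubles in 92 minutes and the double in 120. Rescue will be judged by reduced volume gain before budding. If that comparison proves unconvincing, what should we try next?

Solution

Here the system-wide trait is growth rate, and the specific process is G1 exit. Log volume gain is specific growth rate times G1 duration, so the double mutant would score nearly a quarter lower with its delay intact. Adding cells could turn an unconvincing result into a convincing false rescue. The geneticist can discard affected samples, but we need this strain, so we must change the measure.

For wild-type daughters born equally large, G1 length is nearly constant across doubling times of 86–124 minutes. Assuming that genetic slowing acts like nutritional slowing, reanalyse the movies for time. Compare median G1 durations in ten shared birth-size bins and average the differences. Claim rescue only if the double mutant's G1 is shorter by more than replicate variation, and confirm with 300 daughters per strain.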